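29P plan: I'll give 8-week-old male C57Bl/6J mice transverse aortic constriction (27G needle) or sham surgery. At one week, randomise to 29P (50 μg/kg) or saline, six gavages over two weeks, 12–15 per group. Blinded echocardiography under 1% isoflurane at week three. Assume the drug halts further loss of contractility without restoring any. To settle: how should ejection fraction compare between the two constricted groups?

The final ejection fraction reflects the starting function, the loss during the first week of constriction, and any further loss during the two weeks of dosing. A 27G constriction imposes substantial pressure overload, and in C57Bl/6J males function commonly begins to fall in the first week and declines further by the third. Under the stated assumption, 29P leaves the early loss in place and removes the later one.

One concern is that loose bands or resilient hearts could leave some mice unimpaired, so that their good function is credited to the drug. However, allocation is random and follows surgery, so such mice are equally likely to enter either arm. As a rough estimate, if a failed constriction leaves ejection fraction 20 points higher, creating a 10-point gap would require six or seven more failures in one arm than in the other. That is very unlikely with 12–15 per group. An excess of one or two would shift the mean by only about two or three points. Echocardiography with a Doppler gradient before randomisation would confirm the constriction and document starting function.

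Some of the difference could also disappear before measurement if the worst saline-treated mice die. Most surgical deaths precede randomisation, however, and one or two later losses would probably narrow the gap only modestly. Gavage and light isoflurane are shared by both arms and should not alter their order.

Ejection fraction at week three should therefore be higher in constricted mice given 29P than in those given saline. The treated group should stay near its week-one value, below sham to the extent that function had already fallen, while the saline group continues to decline. Rough illustrative values are 50% with 29P, 40% with saline and 60% in shams, with the gap between constricted groups representing the decline prevented.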